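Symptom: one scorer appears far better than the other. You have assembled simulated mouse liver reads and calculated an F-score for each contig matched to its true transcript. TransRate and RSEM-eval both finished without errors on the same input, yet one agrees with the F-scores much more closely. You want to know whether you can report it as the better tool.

The usual comparison takes one Spearman correlation per tool, which blends grading quality with the treatment of redundancy. When a longer contig absorbs a shorter one's reads, the shorter can fall to the lowest score however accurate it is. This can hurt one tool much more than the other, enough to reverse their order.

To diagnose it, plot scores against F and look for a floor extending into high accuracy. Mark TransRate's minimum values and, provisionally, RSEM-eval values at or below zero. Verify that the accurate marked contigs are nearly readless and contained in others, as misassemblies can land there too.

To resolve it, correlate across all matched contigs using average ranks for ties, then repeat on those that neither tool marked. Present both versions with row counts, marking rules, numbers marked per tool and paired bootstrap intervals for the difference. The reduced set cannot stand alone, because the scores themselves selected it. Call a tool better only if it leads in both. Otherwise, state that the ranking depends on the lowest-scored contigs.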